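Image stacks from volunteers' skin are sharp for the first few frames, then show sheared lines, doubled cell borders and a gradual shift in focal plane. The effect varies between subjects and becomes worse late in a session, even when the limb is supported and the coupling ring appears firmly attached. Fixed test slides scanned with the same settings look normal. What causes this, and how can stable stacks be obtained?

This is almost certainly subject motion. Movement within a frame shears lines, movement between averaged frames doubles borders, and slow settling shifts the focus. Skin can move over deeper tissue even with the ring firmly stuck, and fatigue makes it worse.

To separate the causes, record one plane for 30 to 60 seconds at your fastest frame rate, without averaging. In order of likelihood, look for the following.

- Irregular jumps indicate muscle activity. Recline the volunteer, support the whole limb in a vacuum cushion, keep them warm and ask them not to talk during scans.
- Steady drift suggests skin creeping under load, or tape loosening with sweat or immersion water. Let the articulated arm carry the head without pressing or pulling, use fresh tape on clean, dry skin, and allow two or three minutes for settling.
- Rhythmic movement about once a second is pulse, while a cycle of three to five seconds is breathing. Move away from large vessels and keep the limb clear of the torso.
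- Drift that persists with minimal pressure may be thermal, since skin warms the coupling optics and slides don't. Use immersion fluid near skin temperature and allow longer to equilibrate.

Then make the acquisition more tolerant. Replace each slow scan with several frames of a second or less, saved separately. Discard sheared frames, align the rest with StackReg in Fiji, and only then sum them. Split deep stacks into overlapping blocks of about 30 seconds, rechecking the surface position between them, because lateral registration cannot recover a lost focal plane. Image the most important sites first and offer a break every 15 minutes or so.

If some subjects still move too much, reduce the pixel count and take single planes at selected depths. Repeating the first plane after each stack tells you whether to redo it while the volunteer is still there.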